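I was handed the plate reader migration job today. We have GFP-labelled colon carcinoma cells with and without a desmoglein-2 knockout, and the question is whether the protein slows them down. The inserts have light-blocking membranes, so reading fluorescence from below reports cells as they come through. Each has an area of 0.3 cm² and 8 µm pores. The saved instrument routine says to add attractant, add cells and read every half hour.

What state will my controls be in at the first read? Desmoglein-2 links neighbouring cells, and I will just have separated them. If serum is already underneath, controls can cross before reconnecting, and the two curves could overlap even if the protein matters. Frequent readings cannot fix that. I need a joined-up layer before time zero, which means both close neighbours and time on the membrane.

Here is my plan.

1. I will pilot density and settling time, staining for desmoglein-2 and α-catenin at cell borders and checking viability. The precedent is NECTIN1 in melanoma, so I cannot assume that starved colon cells will form junctions.
2. For the run, I will detach the cells, rinse away serum and suspend them in serum-free medium without insulin or IGF1, since those can suppress junctions.
3. My starting load is 120,000 cells/cm² × 0.3 cm², or 36,000 cells per insert.
4. The cells will starve in place for 12 hours, with serum-free medium in both chambers at the manufacturer's volumes. I can try 24 hours later on if they stay healthy.
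5. At the end of that wait, I will fix spares to confirm control junctions and see what has crossed already.
6. I will ease the remaining inserts into warm wells containing 10% serum, keep the tops serum-free and read at once for a baseline.
7. I will follow them for up to 24 hours, subtract each baseline and divide the knockout gain by the control gain within each run. I will choose the comparison time beforehand, about 6 hours if they are quick, and check that both lines are equally bright per cell.

I also want both genotypes dense and sparse, settled and freshly loaded, all starved for the same total time. If contacts do the restraining, the sparse and fresh control curves should climb towards the knockout's. I will not report overlapping curves as a negative unless I have pictures of junctions in the controls.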